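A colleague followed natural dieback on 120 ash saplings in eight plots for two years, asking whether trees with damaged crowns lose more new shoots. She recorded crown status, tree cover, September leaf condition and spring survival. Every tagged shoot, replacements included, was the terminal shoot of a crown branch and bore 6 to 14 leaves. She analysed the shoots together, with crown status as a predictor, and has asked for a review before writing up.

Analysing these shoots together is appropriate. Pooling causes trouble when a sample includes very vigorous shoots with more than about 20 leaves, typically collar sprouts on badly damaged saplings. Limited evidence suggests that these can escape much of the necrosis and death seen on ordinary shoots, making sick trees appear healthy. Hers were all crown branch terminals with at most 14 leaves, so there is no vigorous class to separate.

She can complete the work in the standard way.

1. She should describe how branches were chosen and give the range of leaf counts, which shows that comparable shoots were followed in every crown class.
2. The September counts of total leaves, necrotic leaves and leaf scars supply her measures of necrosis and defoliation.
3. In the spring records, shoots killed by girdling below the annual growth should be coded as missing. Their deaths may have had nothing to do with their own leaves.
4. Her replacement shoots were already ordinary ones. She should also state whether any dead saplings were replaced with symptomatic ones, which keeps the sample from shifting toward tolerant trees.
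5. A routine plot of both outcomes against leaf count, within plots and years, is enough to inspect the data before fitting.
6. All eligible shoots then enter linked binomial models with tree and plot-by-year random effects. The first relates logit necrosis probability to crown status and tree cover. The second relates logit mortality probability to the same predictors, together with necrosis probability and defoliation.
7. She should report the crown status effects with their intervals. A refit with and without vigorous shoots is unnecessary, since the two datasets would be identical.

For shoots like these, she can expect broadly similar leaf necrosis across crown classes and around four times the odds of death on trees with dieback. Whatever her own estimates are, she can present them as measures of damage to ordinary branch shoots and go ahead with the write-up.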